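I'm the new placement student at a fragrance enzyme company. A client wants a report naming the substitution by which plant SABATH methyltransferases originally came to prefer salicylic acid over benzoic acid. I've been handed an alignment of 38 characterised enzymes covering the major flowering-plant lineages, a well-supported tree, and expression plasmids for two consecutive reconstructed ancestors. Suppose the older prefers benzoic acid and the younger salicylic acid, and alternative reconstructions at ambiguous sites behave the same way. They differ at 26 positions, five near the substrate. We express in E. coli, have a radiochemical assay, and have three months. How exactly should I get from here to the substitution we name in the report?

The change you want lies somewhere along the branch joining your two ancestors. How do we know which substitutions belong on that branch? Nobody observed them. A program inferred them from 38 living enzymes, and it tends to explain a shared residue by one ancient change. If that residue actually appeared several times later, only relatives that never gained it would expose the error, and a small collection of characterised enzymes could easily omit them.

The matching behaviour of alternative reconstructions supports the shift in preference, but they all draw on the same collection. Swapping residues cannot check the date either, because a powerful later mutation may work just as well in an older protein. Your present list may be right, and I cannot put odds on it. More sequences are the way to find out, and they cost mainly computing time.

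Use the opening weeks to gather every usable SABATH homolog, especially from early-branching plants within each group, and rebuild both ancestors. Order those genes and assay the revised candidate substitutions on both acids. Name the one that switches preference and maps securely to this branch. If its timing stays uncertain, say only that it is sufficient.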